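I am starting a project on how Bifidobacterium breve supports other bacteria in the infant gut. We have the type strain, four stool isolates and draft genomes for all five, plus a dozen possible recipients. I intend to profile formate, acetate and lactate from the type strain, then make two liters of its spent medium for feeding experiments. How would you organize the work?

Settle the donor first, because a strain that lacks one product can make every recipient look unable to use it. In Gardnerella vaginalis, the type strain ATCC 14018 has a premature stop in pyruvate formate-lyase and yields no detectable formate, while UPII 315-A secretes it. Your type strain may be fine, but establish that before committing.

1. List the enzymes behind your products. Include pyruvate formate-lyase and its activating enzyme, lactate dehydrogenase and, for bifidobacterial acetate, phosphoketolase and acetate kinase.
2. Compare these genes across B. breve genomes to learn what is typical.
3. Examine each candidate's own reading frames for early stops, frameshifts and truncations. A broken gene can still return a convincing homology hit.
4. Confirm identities, grow candidates anaerobically in triplicate for about 48 hours and measure the acids, subtracting matched uninoculated medium.
5. If formate is low, try about 10 and 100 mM pyruvate. Follow growth as well, since pyruvate inhibits some isolates.
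6. Check the source of formate with 1 mM sodium hypophosphite, which inhibits pyruvate formate-lyase. Look for a steep fall in formate, even if growth barely changes.
7. Choose a donor with intact genes and measured secretion, letting type status decide only a tie. Then prepare your two liters.
8. Include recipients encoding a consuming enzyme such as formate dehydrogenase. Compare acids and pH in inoculated and mock-inoculated sterile spent medium, giving slow growers about five days.
9. Test for a growth benefit separately, using viable counts with and without 20 mM formate.

These conditions rest on a few vaginal isolates in rich media, so pilot them with your organisms. You will need several strains before quoting yields for the species, and culture concentrations will not tell you the levels in an infant's gut.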